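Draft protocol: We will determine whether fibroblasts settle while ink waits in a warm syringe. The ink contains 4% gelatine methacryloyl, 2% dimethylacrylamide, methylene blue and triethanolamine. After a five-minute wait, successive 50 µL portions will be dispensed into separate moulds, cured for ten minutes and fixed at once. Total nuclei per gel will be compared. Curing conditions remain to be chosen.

Comments: Cells here sit in a briefly cured mixture, and such mixtures can solidify with most of their toxic monomer still free. Dimethylacrylamide kills many more fibroblasts when warm, probably because it enters faster, so gels intended for culture are cured and washed at 4 °C.

To mislead you, however, that injury would have to change the readout. The number of cells in each portion is decided as it leaves the syringe. A cell that dies during curing remains trapped, and its nucleus is fixed and counted with the others. Ordinary bench curing will answer your question.

1. Dispense the portions, recording their order.
2. Cure for ten minutes under red light at room temperature.
3. Fix immediately, rinse and stain all nuclei.
4. Count through each gel's full depth, and plot the totals against dispensing order.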